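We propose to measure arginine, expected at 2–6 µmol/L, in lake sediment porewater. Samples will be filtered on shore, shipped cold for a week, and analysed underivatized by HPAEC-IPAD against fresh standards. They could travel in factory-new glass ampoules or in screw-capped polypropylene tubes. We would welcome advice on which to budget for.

Review: The proposal identifies its analyte solely by a very early retention time. Anything else arriving then will be scored as analyte, much as two nearly equal fragments of the cell-death protein gasdermin D can be measured together on a blot, exaggerating its activation. Here the second component could come from the packaging, making the sediment seem richer than it is.

I favour polypropylene. Glass is usually suspected of adsorption, but unwashed autosampler vials add a peak that co-elutes with arginine, reaching roughly 2.5 µmol/L in a cold week. Ampoules may do likewise, though that is unverified. Before fieldwork, inject water from both containers, fresh and after seven refrigerated days. Require a stored blank below 0.1 µmol/L, to keep container bias under 5% in the weakest samples.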